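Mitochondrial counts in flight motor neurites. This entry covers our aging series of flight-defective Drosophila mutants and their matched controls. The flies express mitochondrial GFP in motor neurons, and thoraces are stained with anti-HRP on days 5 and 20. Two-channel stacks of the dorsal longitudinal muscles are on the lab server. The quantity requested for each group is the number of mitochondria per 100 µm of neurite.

The usual approach is to trace HRP, whose weakness is that it labels branches with and without intact synapses alike. When the question is synaptic decline, a stable or growing arbor can mislead, and Synapsin and dPak must be scored. Here length only describes how much neurite the mitochondria occupy. Every branch belongs in that total, so trace as usual.

1. Select the same fiber, region and depth in every fly, because mitochondrial spacing may vary along an arbor.
2. Code the filenames, so that expectations cannot influence tracing.
3. Trace all HRP-positive branches in three dimensions, since projections shorten sloping segments.
4. Count GFP objects inside those branches with fixed detection settings, so that count and length describe the same tissue.
5. Calculate 100 × mitochondria / length in µm for each fly, because the animal is the independent unit.
6. Report counts and lengths alongside the ratio, since either can move it.
7. Compare genotypes with a genotype-by-age model, because controls also change as they age.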